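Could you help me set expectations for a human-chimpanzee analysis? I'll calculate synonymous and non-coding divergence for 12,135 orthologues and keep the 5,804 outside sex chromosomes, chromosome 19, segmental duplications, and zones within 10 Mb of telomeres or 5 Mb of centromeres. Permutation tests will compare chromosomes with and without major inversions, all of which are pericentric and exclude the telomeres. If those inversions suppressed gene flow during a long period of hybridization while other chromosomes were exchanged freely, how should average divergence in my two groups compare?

Neutral divergence accumulates with time since sequences last shared an ancestor. Regions protected from gene flow would retain the older separation, whereas freely exchanged chromosomes would have more recent common ancestors.

Discarding over half the genes could bias the comparison, but reversing it would require preferentially retaining slowly diverging genes on inverted chromosomes or rapidly diverging ones elsewhere. These filters use location and duplication status, apply to both groups, and remove regions with atypical divergence. Removing telomeric zones is particularly helpful because they diverge quickly and lie outside the inversions. The centromeric exclusion loses some inverted sequence, but large inversions extend well beyond it. The remaining 5,804 genes should be informative.

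Dilution is a more realistic limit, since genes far outside an inversion could still recombine and cross between populations. This would shrink the chromosome-wide difference without reversing it.

Under the stated model, chromosomes with major inversions should show higher average synonymous and non-coding divergence, with the excess strongest inside the inversions and near their breakpoints. As a rough illustration, an extra million years of isolation on a six-million-year baseline gives about 17% more divergence in protected regions, and proportionally less across whole chromosomes.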